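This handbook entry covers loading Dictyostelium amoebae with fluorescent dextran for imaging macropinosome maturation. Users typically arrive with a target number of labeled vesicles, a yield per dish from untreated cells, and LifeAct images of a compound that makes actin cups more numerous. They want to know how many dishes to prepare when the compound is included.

1. Take your yield from dextran retained after washing. Cup abundance equals initiation rate times lifetime, so a compound that merely stalls cups can look like a stimulant.
2. Divide the target by untreated vesicles per dish, keeping the imaged area and cell density fixed. Prepare that many treated dishes. Cutting dishes by an assumed factor of k leaves about 1/k of the target if uptake is unchanged.
3. Before reducing the number, pulse treated and untreated cells in parallel in at least three independent cultures, and analyze dishes within cultures. Some compounds may raise both cups and uptake, but gadolinium in intact Hydra raises cups with no detectable gain in filled vesicles. Only a cargo assay can tell you how yours behaves in amoebae.
4. Count vesicles in the first treated batch, while there is still time to add dishes.
5. If the readouts disagree, film actin with dextran and score the fraction of cups that leave a filled vesicle. If you used pHrodo, repeat with a pH-insensitive dextran, because poorly acidified vesicles can be too dim to count.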